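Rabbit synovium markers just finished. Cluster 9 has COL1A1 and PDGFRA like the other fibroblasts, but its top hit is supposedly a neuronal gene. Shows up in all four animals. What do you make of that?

It's probably a real fibroblast subset. Fibroblasts express plenty of genes first described in neurons, particularly adhesion and axon guidance genes, and seeing it in all four animals argues against a sample accident. Without knowing the gene, I'd check these in order:

1. See whether it fits a known fibroblast state. Read the next 20 markers and compare lining genes (PRG4, CLIC5, HBEGF) with sublining genes (THY1, CD34, PI16). If your hit is in the same cells as PDGFRA, with ordinary UMI counts, keep the fibroblast label.

2. Look for a nerve association. CLDN1, SLC2A1 and ITGA6 suggest perineurial fibroblasts. SOX10, PLP1 and MPZ instead suggest Schwann cells or doublets, so subcluster and check doublet scores before removing anything. Actual neurons are unlikely because their cell bodies lie outside the synovium.

3. Check the gene assignment if the hit stands alone. Rabbit annotation is imperfect, and a familiar marker could be carrying an unrelated gene's symbol, especially if one you expected is missing from the matrix. Confirm the orthologue by running BLASTP on its encoded protein against human proteins, comparing length and key domains. Also use IGV to see whether the reads belong to a neighbouring gene or pile up at an A-rich stretch in an intron. If the assignment is wrong, correct the name or model, or discount that marker.

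One dot plot should settle the first two. Call them fibroblasts positive for that gene for now, and if they matter to your story, locate them by in situ hybridisation alongside PDGFRA.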